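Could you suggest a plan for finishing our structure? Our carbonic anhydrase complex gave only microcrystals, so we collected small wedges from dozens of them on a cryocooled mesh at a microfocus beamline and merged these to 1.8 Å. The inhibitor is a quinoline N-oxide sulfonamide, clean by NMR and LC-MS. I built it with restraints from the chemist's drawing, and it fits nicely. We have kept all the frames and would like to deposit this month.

First establish where the oxygen is. Your spectra describe the stock, but in a crystal this oxygen can migrate from nitrogen to carbon, most likely giving the 2-quinolone. Either isomer can fit nicely overall.

Remove the ligand and site waters and calculate a simulated-annealing omit map. Orient the ring by its shape and sulfonamide, exclude a flipped pose, and see which atom carries the oxygen density. Then inspect your N-oxide difference map. A negative peak on oxygen alone suggests loss, while an accompanying positive peak 1.2–1.4 Å from a neighboring carbon suggests migration.

If migration looks plausible, refine both isomers identically, each with its own restraints. Judge by local difference peaks, oxygen B-factors relative to the ring, and hydrogen-bond partners, since R-free is too insensitive.

Evidence for this reaction is sparse, and radiation is only the inferred cause. If completeness allows, merge early and late frames separately across wedges. Growth with dose implicates X-rays, while no change is inconclusive.

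Deposit the species you observe, and report what you added. If the map cannot decide, keep the N-oxide and say so.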